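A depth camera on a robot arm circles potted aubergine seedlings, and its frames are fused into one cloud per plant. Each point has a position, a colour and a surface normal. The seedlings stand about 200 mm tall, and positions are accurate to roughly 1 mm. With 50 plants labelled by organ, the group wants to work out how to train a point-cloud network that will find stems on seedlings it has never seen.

Write each recorded position as x = p + e, where p is the true surface position and e is camera error. Rescanning a seedling changes e by about a millimetre. Growing another seedling changes where its organs lie by centimetres.

A few dozen plants supply only a few dozen layouts, which a flexible network can memorise. Adding noise the size of e imitates a rescan and leaves each layout intact, so it may do almost nothing for new plants.

To make memorised positions unreliable, the noise should plausibly approach the differences between layouts. Such noise destroys thin shapes, but each point can retain its original colour and normal as evidence of its organ. This argument suggests the following procedure, although the mechanism has not been demonstrated.

1. Set aside validation and test plants. Divide each cloud's coordinates by its height H, giving u = x/H, and compute normals now.
2. On every training load, use u′ = u + σz, with a new independent standard normal z for every coordinate. Do not clip it. Keep colours, normals and labels fixed, and evaluate on clean clouds.
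3. Train at σ = 0, 0.02, 0.04, 0.08 and 0.12. Here these equal 0, 4, 8, 16 and 24 mm, whereas camera error corresponds to just 0.005. Keep settings that turn the seedlings into fuzz.
4. Compare validation stem F1 over several seeds, because averaging across classes masks the change. Continue upwards while it improves, then settle within the plateau.
5. Check that held-out loss no longer rises during training, and confirm on the test plants.

A badly overfitted model may gain around 15 points at σ of roughly 0.04-0.11. That estimate rests on little evidence, and more data, early stopping or other augmentations may reduce it. With coordinates alone, or normals recomputed after jittering, heavy noise might do harm, so retain small values in the search.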